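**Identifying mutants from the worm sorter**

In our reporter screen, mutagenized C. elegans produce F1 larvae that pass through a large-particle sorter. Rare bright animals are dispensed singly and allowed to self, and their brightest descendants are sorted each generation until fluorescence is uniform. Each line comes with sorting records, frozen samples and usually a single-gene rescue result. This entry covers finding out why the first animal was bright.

Sorting F1 animals selects heterozygotes, whose brightness can require two recessive mutations together. Repeated sorting may fix one that suffices when homozygous while a homozygous-lethal partner vanishes.

1. Sequence the oldest unbackcrossed sample and the parent, because even rescued, uniform lines may have lost a contributor.
2. Retain heterozygous calls, including low-fraction changes in essential genes, because the partner may already be dwindling.
3. Rebuild single and double heterozygotes and apply the original gate, because this scenario is sparsely documented. If one heterozygous allele reproduces the brightness, stop searching.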